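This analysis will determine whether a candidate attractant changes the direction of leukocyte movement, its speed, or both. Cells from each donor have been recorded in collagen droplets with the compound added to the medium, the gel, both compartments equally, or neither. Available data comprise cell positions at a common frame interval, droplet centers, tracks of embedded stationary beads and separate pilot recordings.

Within one window selected from the pilots, we will compute v = mean[r(t+Δt) − r(t)]/Δt, where r is distance from the droplet center, and s = mean(step length)/Δt. Bead tracks will indicate how much apparent speed comes from jitter.

The primary endpoint, chemotaxis, will be v(medium) − v(neither), with a confidence interval across donors. Interpretation requires v(neither) near zero and v(gel) below zero. Because unstimulated cells barely move, we will also randomly rotate stimulated tracks about their starting points, away from the rim, and check that observed v exceeds the resulting distribution.

The secondary endpoint, chemokinesis, will be s(both) − s(neither).

We will not assume that v(both) represents zero chemotaxis. Nominally uniform droplets can show slight outward drift, possibly because adsorption lowers free attractant in the collagen, so subtracting it risks removing true directed movement. Since this concern rests on sparse evidence, v(both) will be reported independently and no fixed correction applied. If it is positive, v(medium) − v(both) will be labeled conservative, and a null difference will not rule out chemotaxis.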